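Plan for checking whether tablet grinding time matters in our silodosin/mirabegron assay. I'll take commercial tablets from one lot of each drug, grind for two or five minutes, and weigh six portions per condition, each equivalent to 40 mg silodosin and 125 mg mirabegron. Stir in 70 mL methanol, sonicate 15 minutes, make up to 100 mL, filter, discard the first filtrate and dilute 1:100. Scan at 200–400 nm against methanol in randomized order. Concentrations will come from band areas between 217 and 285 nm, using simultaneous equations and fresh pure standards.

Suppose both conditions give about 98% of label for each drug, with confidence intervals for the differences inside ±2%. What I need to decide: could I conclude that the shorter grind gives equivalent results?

Methanol extracts more than the drugs. Soluble excipients, such as povidone or antioxidants where present, can absorb near 217 nm, and pure standards would not correct for them. However, both conditions contain the same excipients at the same dilution. To hide a grinding effect, extra interference would have to offset lost drug almost exactly for both analytes, which is unlikely.

Retention is the other possibility. Mirabegron tablets have an extended-release polymer matrix, so coarser particles might hold back drug, and the filter might adsorb some. Yet a loss that depends on particle size is precisely what this comparison would reveal. Discarding the first filtrate limits adsorption, and about 98% of label leaves little room for substantial trapping. Any heating or degradation from longer grinding would likewise appear as a difference. The final concentrations, about 4 and 12.5 μg/mL, are suitable for ultraviolet measurement.

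Yes, the two-minute grind can be considered equivalent to the five-minute grind within ±2% for both drugs, taking that as the acceptance margin. The conclusion applies to these lots and this grinding and extraction procedure. A small shared bias could affect the absolute 98% figure without changing that decision.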